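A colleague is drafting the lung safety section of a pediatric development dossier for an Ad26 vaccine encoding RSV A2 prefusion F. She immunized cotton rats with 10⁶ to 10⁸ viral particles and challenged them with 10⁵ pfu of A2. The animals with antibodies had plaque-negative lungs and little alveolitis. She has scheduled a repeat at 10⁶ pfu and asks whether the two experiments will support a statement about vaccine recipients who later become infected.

Run the repeat with 10⁵ pfu of RSV B Wash 18537, seven weeks after vaccinating with 2×10⁵ to 6×10⁵ particles. Her statement needs animals with both antibodies and replicating lung virus. Nearly every seroconverter resists A2, even at ten times the inoculum, and the larger challenge tends to increase alveolitis in controls too. Both changes matter, because from 10⁶ particles upward the vaccine largely protects against the B strain as well. She should pilot that window with her lot and analyze seropositive, infected animals separately. Even reassuring scores cannot exclude risk in infants.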